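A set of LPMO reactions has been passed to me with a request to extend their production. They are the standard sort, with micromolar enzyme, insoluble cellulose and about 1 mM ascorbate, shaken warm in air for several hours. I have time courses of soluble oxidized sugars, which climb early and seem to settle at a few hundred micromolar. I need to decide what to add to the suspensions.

Three things could have given out: enzyme, reductant or accessible substrate. Replacing the first two together sounds efficient, but it assumes that spare ascorbate is harmless. It can actually depress the yield, probably by making more hydrogen peroxide than the fresh enzyme can safely use. And an LPMO can fail far below its melting temperature, leaving enough reducing power for a successor even after four hours at 50–60 °C. So the addition I most need to try is enzyme by itself.

First I'll make sure the curves are flat across two time points, say two and four hours. Then I'll calculate product divided by initial ascorbate. With about one ascorbate spent per cleavage, a value near one would point to depletion. Something like 0.2–0.5 leaves the question open, since side reactions also take a share. I must remember the oxidized ends on the solid, too. A binding module can mean that most product is soluble at 10 g/L cellulose, but I can't assume that for every enzyme.

Next I'll split a stalled suspension into five. One part stays untouched. The other four receive fresh copper-loaded enzyme, ascorbate, enzyme and ascorbate, or substrate and ascorbate, all dosed as at the start. After roughly 20 hours I'll remove the solids by filtration, run an endoglucanase digest, and measure oxidized dimers and trimers chromatographically. Each gain is the dilution-corrected concentration minus that of the untouched part.

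Recovery with enzyme alone, and none without new enzyme, would mean inactivation. I would then feed only enzyme, unless including ascorbate did better. The reserve is finite, so every further round needs another check.

I shouldn't overgeneralize. The evidence comes from very few enzymes, the peroxide explanation is unconfirmed, and I don't know whether smaller ascorbate doses help. Free copper, lignin, another reductant or added peroxide could shift the answer.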